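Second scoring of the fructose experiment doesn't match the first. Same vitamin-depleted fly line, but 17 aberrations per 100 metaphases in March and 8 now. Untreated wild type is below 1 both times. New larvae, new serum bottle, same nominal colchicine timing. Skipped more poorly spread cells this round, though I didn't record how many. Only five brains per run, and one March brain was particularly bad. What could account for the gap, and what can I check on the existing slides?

My best bet is that one bad brain plus stricter cell selection explains much of it. With five brains per run, this gap could also be chance.

1. Plot each brain's rate and recalculate March without the bad one, as a diagnostic only. If it falls near 8, that's your main explanation.
2. Code and rescore both sets using one written rule, logging rejected cells. Damaged cells can resemble poor spreads, so convergence would implicate scoring.
3. Compare the percentage of abnormal metaphases, since a few shattered cells can inflate aberration totals.

If the gap survives, suspect the serum, whose vitamin content can vary, or the larval batch. Test both bottles on sibling larvae, or use dialyzed serum if the old one is gone. Both runs remain well above wild type.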